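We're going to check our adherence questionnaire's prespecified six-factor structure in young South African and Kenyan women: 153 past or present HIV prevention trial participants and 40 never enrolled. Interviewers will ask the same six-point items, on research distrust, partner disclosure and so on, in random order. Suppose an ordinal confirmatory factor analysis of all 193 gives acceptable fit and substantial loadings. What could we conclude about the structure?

Confirmatory factor analysis was developed for respondents drawn from one population, for whom each item means roughly the same thing. Your sample mixes women with and without trial experience, so I would ask whether pooling could produce the structure. If the groups differ in their average answers, that difference adds covariance between items. With a split of 153 to 40, a gap of half a standard deviation on two otherwise unrelated items creates a correlation of roughly 0.04, and a full standard deviation creates roughly 0.14. That could inflate loadings or factor correlations somewhat, but a single group contrast adds only one dimension. It is very unlikely to manufacture six prespecified clusters with substantial loadings.

The method also assumes that everyone can meaningfully answer the items. Women who never enrolled can hold views on research and on telling a partner, but they cannot report their own experience of taking a study product. If many items demanded that experience, their answers would be a problem. Nothing you describe requires it, and they form only about a fifth of the sample. Refitting in the 153 is a simple way to see whether they matter.

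Finally, 193 is modest for an ordinal six-factor model, especially if some response categories are rarely used. That chiefly limits precision, and is less troubling when loadings are substantial and the solution is admissible.

You could conclude that the prespecified six-factor structure is supported in this combined sample, with items reflecting their intended factors. Random ordering also makes item adjacency an unlikely explanation. Report the factor correlations to show how distinct the six are. The result would not establish that this is the only fitting model, that scores predict adherence, or that measurement is equivalent across countries or enrolment groups. In particular, 40 women are too few to confirm the structure separately in those never enrolled.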